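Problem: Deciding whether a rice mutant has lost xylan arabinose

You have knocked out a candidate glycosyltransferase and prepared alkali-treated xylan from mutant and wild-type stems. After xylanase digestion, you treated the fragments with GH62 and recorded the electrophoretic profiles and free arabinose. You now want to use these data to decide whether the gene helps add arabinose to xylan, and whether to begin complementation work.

Cause for caution: Arabinose released by GH62 reflects spacing as well as abundance. A single arabinose may survive prolonged, high-dose treatment when an adjacent xylose carries arabinose or glucuronic acid. A mutant with more tightly grouped side chains could thus appear to have lost arabinose, while a real loss confined to clusters could go unseen. GH51 can remove the residues that GH62 leaves at these sites.

Remedy:

1. Validate both enzymes on known isolated and adjacent substitutions under your conditions. Results are inconsistent across laboratories, and the supporting evidence is qualitative and narrow.
2. List the linkage, any cap and both neighbours for each side chain in your candidate fragments. Predict GH62 cleavage for uncapped arabinose with bare neighbours, and resistance where a neighbour is decorated.
3. Divide each genotype's fragments into untreated, GH62 and GH51 aliquots. This comparison matters most. Run an isolated-arabinose control alongside to expose inactive enzyme.
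4. Compare each digest with its untreated profile. Treat peaks sensitive to both enzymes as likely to carry isolated arabinose, and peaks sensitive only to GH51 as likely to carry crowded arabinose.
5. For peaks resistant to both, test for a xylose cap using a GH3 xylosidase known to remove one. A negative result is inconclusive, since crowding might hinder it too.
6. Check fully debranched products against linear standards, and establish the structures of peaks that distinguish the genotypes by NMR or tandem mass spectrometry.
7. Compare the genotypes class by class. Fewer isolated residues together with more crowded ones may indicate redistribution. Before claiming an overall loss, measure the xylan's total arabinose by acid hydrolysis.

Choose the trait to score in complementation only after these checks. Do not assume that the same reading applies to intact xylan, doubly substituted xyloses, or acetylated or feruloylated material.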